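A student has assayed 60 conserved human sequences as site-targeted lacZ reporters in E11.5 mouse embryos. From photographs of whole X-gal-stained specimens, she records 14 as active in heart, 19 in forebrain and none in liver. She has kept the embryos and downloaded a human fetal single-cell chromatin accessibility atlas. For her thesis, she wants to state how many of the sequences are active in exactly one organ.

**1. Most people would count straight from the photographs. Why could that overstate specificity?**

Sequences active in heart and liver may appear to stain heart alone, even in specimens that raise no doubt. The liver's natural colour and its position right below the heart probably explain this, although that explanation is untested. Her liver zeros need sections before they can mean inactivity.

**2. Which sequences should she examine first?**

She should take all 14 heart positives and add those accessible in liver. To find these, she takes each sequence's strongest overlapping peak, depth-normalises and log-transforms the signal, and z-scores it across cell types. A top score in any liver population, including erythroblasts, earns priority. Accessibility predicts activity only modestly, so it cannot settle the call.

**3. How does she obtain a trustworthy answer?**

She embeds without xylene, which can remove the blue precipitate, and cuts 5 µm sections across both organs. After confirming that known staining survived, she seeks blue liver cells on two or more sections in each of two independent embryos. Uncut liver negatives are reported as "not detected in whole mount".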